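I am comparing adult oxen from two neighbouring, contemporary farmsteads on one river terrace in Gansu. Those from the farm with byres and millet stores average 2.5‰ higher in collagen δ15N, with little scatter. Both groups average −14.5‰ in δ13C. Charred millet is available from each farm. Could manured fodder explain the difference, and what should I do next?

Yes, it could. When one group eats more C4 plants, you first subtract the intake difference times the natural δ15N excess of wild C4 over C3 herbs. That is about 2.3‰ in semi-arid northern China, or 1–5‰ by species, though evidence is mixed and local plants should be checked.

Your groups share the same δ13C, so their C4 intake matches and the correction is zero. Test the whole 2.5‰ difference as usual, then compare the farms' millet δ15N. Manuring is a fair candidate, alongside dung-enriched pasture and physiological differences.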